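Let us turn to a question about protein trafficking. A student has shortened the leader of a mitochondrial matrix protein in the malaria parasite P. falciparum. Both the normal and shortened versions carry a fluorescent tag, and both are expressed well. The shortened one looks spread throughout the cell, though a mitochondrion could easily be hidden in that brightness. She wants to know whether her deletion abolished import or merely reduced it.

Notice that she is seeking a small organellar pool beneath a large cytosolic one. If she leaves even a tenth of that cytosolic protein behind, she could report import that never happened.

She can empty the cytosol using KAE609 followed by saponin, but the dose is critical. A multiple of the growth EC50 guarantees nothing, and neither does losing aldolase. Other proteins can hang on at 100 nM and leave only at a higher dose, such as 1 µM, where mitochondria and apicoplasts still keep their signals.

So she takes synchronized trophozoites, 30–34 hours old, in normal-sodium medium, and gives them zero, 100 nM or 1 µM for two hours. She adds saponin to 0.05%, from a lot proven to release aldolase only with drug, and washes twice. If aldolase stays, she questions stage and detergent before dose.

Within about fifteen minutes, she images unfixed cells alongside a soluble matrix marker. Mitochondrial fluorescence surviving 1 µM supports residual import. Remember, though, that this dose comes from experience with one enzyme. She should confirm that a fully leaderless version disappears and the normal version stays.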